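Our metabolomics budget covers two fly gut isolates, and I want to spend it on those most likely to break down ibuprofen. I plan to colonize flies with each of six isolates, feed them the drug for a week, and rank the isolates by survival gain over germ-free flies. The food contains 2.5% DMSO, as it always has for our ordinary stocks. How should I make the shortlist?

That ranking could reward protection against DMSO, because 2.5% alone can kill germ-free flies. A no-solvent control would flag this without rescuing the screen.

Switch every group to 0.25%, adding 250 µL of fully dissolved 400× stock per 100 mL of food. That level is only a starting point, so try it on germ-free flies for a week first. Include vehicle and no-solvent vials for germ-free flies and every isolate, as colonized flies may also be sensitive. Reduce DMSO further if any pair diverges. Then shortlist the isolates with the least drug-induced mortality relative to their own vehicle, provided they outperform germ-free flies.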